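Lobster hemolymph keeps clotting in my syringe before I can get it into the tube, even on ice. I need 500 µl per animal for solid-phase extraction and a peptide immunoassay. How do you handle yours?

Draw straight into cold anticoagulant, 500 µl preloaded in the syringe for 500 µl of hemolymph. Hemocytes rupture and trigger calcium-dependent clotting, which ice only slows. A standard crustacean recipe is 450 mM NaCl, 100 mM glucose, 30 mM trisodium citrate, 26 mM citric acid and 10 mM EDTA, at pH 4.6.

- Chill the lobster for 10 to 15 minutes, keeping handling consistent because stress changes some circulating peptides.
- Use a short 20 or 21 gauge needle in the soft membrane at the base of a walking leg. Draw smoothly, and take a fresh needle and site if flow stalls.
- Mix immediately, remove the needle before expelling, and spin at about 800 g for 10 minutes at 4°C.
- Acidify the supernatant to about 0.1% TFA, checking that the pH is 2 to 3 and adding more if needed, since citrate buffers it. Spin hard and load the cartridge, where the wash removes the salts and EDTA.

If it still clots, use two volumes of anticoagulant. Alternatively, expel immediately into an equal volume of cold acidified methanol (90:9:1 methanol, water and acetic acid), spin, and evaporate the methanol before loading. That also curbs proteolysis and suits small peptides, though larger ones may precipitate.

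Record the actual volume drawn, and check recovery with one spiked sample before collecting the full set.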